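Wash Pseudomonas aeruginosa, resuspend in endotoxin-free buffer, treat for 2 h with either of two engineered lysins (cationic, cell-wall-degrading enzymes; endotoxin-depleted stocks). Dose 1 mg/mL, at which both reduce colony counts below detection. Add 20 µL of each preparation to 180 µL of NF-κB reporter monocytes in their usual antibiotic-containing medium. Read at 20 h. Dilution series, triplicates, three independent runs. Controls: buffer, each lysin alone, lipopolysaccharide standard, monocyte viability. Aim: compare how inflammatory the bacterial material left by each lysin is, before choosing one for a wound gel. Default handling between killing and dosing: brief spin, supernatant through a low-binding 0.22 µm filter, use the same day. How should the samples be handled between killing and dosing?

The comparison requires that the monocytes receive the material each lysin leaves behind, and that the signal is not caused by the reagents or by growing bacteria. Endotoxin-free buffer, depleted stocks and lysin-only controls address the reagents. The viability control covers toxicity from the carried-over lysin, which reaches 100 µg/mL at the top dose.

The untested assumption is that a filtered supernatant represents what is left. Loss of colony formation does not mean that cells have dissolved. A lysin may leave dead but largely intact cells, envelope fragments or small soluble products. Cationic proteins can also bind negatively charged lipopolysaccharide and membranes into aggregates. Spinning and filtering remove the larger material, and a low-binding membrane does nothing to prevent removal by size.

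That loss need not be equal between enzymes. A lysin that leaves inflammatory carcasses could look quiet, while one that fragments the same material could look inflammatory. A wound would be exposed to both fractions, and monocytes respond to both, so the default handling could reverse the ranking. None of the listed controls would reveal this.

The remaining question is whether filtration is needed to exclude survivors. Both treatments reduce counts below detection, and dosing is into antibiotic-containing medium, so little is gained. Some risk remains because lysin carried onto plates can suppress counts, and routine culture antibiotics do not reliably inhibit P. aeruginosa. Outgrowth can, however, be checked without discarding any of the material under comparison.

The samples should therefore be dosed as whole, unspun, unfiltered preparations on the same day, matched by starting bacterial input. Two precautions apply. Each preparation should be resuspended immediately before every dilution and transfer, so that settling does not recreate the loss. Top-dose wells should also be plated at 20 hours to confirm that bacteria have not regrown.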